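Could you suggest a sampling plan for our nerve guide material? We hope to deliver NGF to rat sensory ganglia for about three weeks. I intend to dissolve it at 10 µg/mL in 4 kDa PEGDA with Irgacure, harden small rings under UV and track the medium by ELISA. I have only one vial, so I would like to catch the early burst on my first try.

Protect that vial by making the rings first. At your concentration, curing radicals could leave almost no measurable NGF, even if concentrated test proteins survive. Copolymerise 10% PEGDA with 5% potassium sulfopropyl acrylate, so that negative charges restrain the positively charged NGF. Wash for five days, sterilise and rinse. Then bathe each ring in five times its volume of NGF, at 2 µg/mL and 37 °C, for one day. Sample at 2, 4 and 6 hours, then daily. Start small and check neurite outgrowth, since weeks-long delivery is demonstrated only for IL-4 in vitro.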